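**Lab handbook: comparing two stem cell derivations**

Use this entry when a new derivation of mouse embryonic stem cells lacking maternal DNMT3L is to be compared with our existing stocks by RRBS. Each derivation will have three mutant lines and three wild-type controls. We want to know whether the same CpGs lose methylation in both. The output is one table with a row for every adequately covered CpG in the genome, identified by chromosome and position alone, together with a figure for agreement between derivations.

In these cells, hits go missing when RRBS results are filtered through catalogued imprinting control regions. At some loci, about half to nearly all hypomethylated CpGs lie between or just beyond the listed intervals. This comparison keeps every adequately covered position and uses no intervals, so a CpG counts equally wherever a catalogue would place it. The standard site-by-site procedure is right.

1. Trim and align all twelve libraries with the same RRBS settings and genome assembly. A position must refer to the same cytosine in both derivations.
2. Extract methylated and unmethylated read counts at each CpG. Calculate percent methylation as 100 × methylated reads / total reads, and retain the counts because the statistical test needs them.
3. Keep positions with at least 20 reads in every sample. This gives both derivations the same set of testable sites, so a site missing from one library is not counted as a disagreement.
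4. Within each derivation, test the three mutant lines against their three controls at every retained CpG. Using each derivation's own controls keeps batch differences out of the genotype comparison.
5. Correct for multiple testing. Call a CpG hypomethylated when it falls by at least 25 percentage points with q ≤ 0.01, so that each call reflects a substantial and well-supported loss.
6. Join the two sets of results by chromosome and position. Label each CpG as a hit in both, one or neither, and keep both methylation differences so that readers can see their sizes.
7. Divide the number of hits shared by both derivations by the number found in either. This expresses agreement without letting the many unchanged sites dominate it.

File the complete table and the shared fraction with the new derivation's records.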